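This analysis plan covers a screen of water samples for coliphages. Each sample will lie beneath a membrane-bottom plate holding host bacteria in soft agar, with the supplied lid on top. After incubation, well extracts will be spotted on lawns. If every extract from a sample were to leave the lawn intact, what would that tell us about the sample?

Scoring it as phage-free could discard a sample that contains phage. With lambda on E. coli overnight at 37 °C, soft-agar wells give nothing under a loose lid, yet yield phage under adhesive PCR film. Broth wells yield either way, though more under film.

To learn whether our system shares this effect, we will incubate a half-sealed plate over a known phage, using host-free wells to distinguish diffusion from enrichment. Unless that supports a lid, we will seal all plates and repeat lidded negatives under film before scoring them.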